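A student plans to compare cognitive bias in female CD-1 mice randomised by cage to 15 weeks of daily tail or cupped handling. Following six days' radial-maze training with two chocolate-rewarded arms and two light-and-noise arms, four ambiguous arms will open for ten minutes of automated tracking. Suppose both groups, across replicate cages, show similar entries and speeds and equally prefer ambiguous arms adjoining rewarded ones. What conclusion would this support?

Tail handling can make mice more anxious than cupping, so it is worth asking whether that could distort the maze readout. Handling is the treatment here, however, and an anxiety-driven shift in how mice treat ambiguous arms is what the student wants to detect. It would mislead if it suppressed exploration enough to make arm choices uninformative. Similar entries and speeds, together with a clear preference in both groups, argue against an effect of that size.

The other question is whether the preference simply reflects proximity to places where chocolate was found. Some spatial generalisation is expected, and it suggests that both groups learned the layout. It means the preference alone cannot be called optimism. It would undermine the comparison if both groups almost never entered the arms beside the aversive ones, leaving no room for a difference, but nothing described suggests such a floor.

The result would support the conclusion that 15 weeks of tail versus cupped handling produced no detectable difference in cognitive bias in female CD-1 mice on this task, with the cage-level confidence interval showing how large an effect remains possible. It would not establish that the two methods are equivalent for anxiety, response to the handler or welfare generally.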